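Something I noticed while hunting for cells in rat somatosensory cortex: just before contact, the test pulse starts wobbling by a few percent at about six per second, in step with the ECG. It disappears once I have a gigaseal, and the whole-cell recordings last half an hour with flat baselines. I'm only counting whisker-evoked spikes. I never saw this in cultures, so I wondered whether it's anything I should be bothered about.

No, that's normal. Six per second is 360 beats a minute, which is just your rat's heartbeat. Each beat moves the tissue slightly, and when the tip is almost touching a membrane, that changes the gap and hence the resistance. Once you have a seal, the membrane is stuck to the glass and there is no gap to vary. Cultures have no circulation, so you never saw it there.

It's actually a useful sign, and many people use it to recognise contact during blind patching. When the wobble appears along with a resistance rise that grows over a couple of 2 µm steps, release the pressure and seal as usual.

With half-hour recordings and flat baselines, your spike counts are fine and I wouldn't change anything. Only if movement starts costing you seals or showing up in the membrane potential would I try a smaller craniotomy or a layer of 1.5 to 2% agarose.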